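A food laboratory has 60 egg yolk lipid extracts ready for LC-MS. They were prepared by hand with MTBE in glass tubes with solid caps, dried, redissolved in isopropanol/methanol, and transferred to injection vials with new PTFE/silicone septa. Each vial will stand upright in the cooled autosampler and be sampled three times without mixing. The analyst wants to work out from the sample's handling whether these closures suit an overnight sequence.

A hasty verdict would reject these septa because the procedure involves MTBE and several punctures, giving up a useful seal for no benefit. The right choice follows from tracing how septum material gets into a sample.

First, a needle must break the PTFE face and expose silicone. Second, solvent must wash that silicone and return to the sample. Both happen when an extraction vial is repeatedly pierced and vortexed with MTBE. The extract then picks up polysiloxanes, and plain PTFE discs with a conical, side-port needle are the remedy.

Here the MTBE was used in other containers and evaporated. The three injections may damage the facing, but the vials stand upright and unmixed, so the liquid stays below the cap. The second requirement is missing, and the washing route contributes nothing.

That leaves evaporation as the deciding concern, which favors a septum that reseals overnight. Keep the PTFE/silicone closures and the usual injection needle, include the customary blanks and pooled quality controls, and run the sequence as planned.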